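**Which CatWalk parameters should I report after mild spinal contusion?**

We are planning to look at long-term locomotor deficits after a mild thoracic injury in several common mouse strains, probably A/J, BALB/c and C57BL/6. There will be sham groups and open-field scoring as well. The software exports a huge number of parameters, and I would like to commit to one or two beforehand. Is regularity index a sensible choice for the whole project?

Pick outcomes separately for each strain, and for A/J put girdle support first and four-paw support second. Intact A/J mice have odd paw placement and regularity of only about 50%. Those measures may hardly respond to mild injury, so you could miss the deficit in the strain likely to recover worst.

Girdle support is the percentage of analyzed time spent on the front pair alone or the hind pair alone. Four-paw support is the percentage spent on all four.

For BALB/c, regularity index is reasonable, along with reduced diagonal support and increased print position. For C57BL/6, try print position and hindpaw base of support. I wouldn't rely on stride length in any of them.

The evidence is limited to young adult males at about two months, so pilot your choices and demote those where sham and injured mice look alike. Budget roughly 16 × (SD/difference)² animals per group for 80% power at α = 0.05.

Average at least three nonstop runs each, test two-sided against concurrent same-strain shams, and check that effects survive speed adjustment. Distrust a null gait result if open-field deficits persist.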